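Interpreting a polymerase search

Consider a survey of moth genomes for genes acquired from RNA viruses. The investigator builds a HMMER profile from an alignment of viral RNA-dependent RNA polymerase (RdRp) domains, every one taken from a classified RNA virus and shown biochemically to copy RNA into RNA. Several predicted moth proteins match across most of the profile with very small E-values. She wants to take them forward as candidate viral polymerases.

The meaning of a match depends on the sequences used to train the profile. Trouble arises when those include reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such a model can score host RTs highly, and its alignment must be divided by phylogeny into RdRp and RT groups whose profiles then compete for each hit.

In this survey, every training sequence is a demonstrated viral RdRp. There is no RT group to separate, and the investigator is right to treat long, strong matches as good candidates.

She can continue with ordinary validation. This still includes comparing candidates against RTs, which are distant homologues of RdRps and common in insect genomes, and placing some RTs in the candidate tree. She should obtain two further kinds of support, for example an RdRp core identified by PalmScan and a BLASTP match to a known RdRp above the working threshold of 50 bits. Matches to uncharacterized moth proteins are no reason for rejection, since those may be unlabelled viral copies. Finally, she establishes whether each gene is endogenous by examining its flanking host DNA.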